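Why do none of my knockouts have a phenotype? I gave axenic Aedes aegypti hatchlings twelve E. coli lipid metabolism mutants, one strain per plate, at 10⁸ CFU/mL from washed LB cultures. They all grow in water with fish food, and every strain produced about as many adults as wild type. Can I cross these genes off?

Not yet. That dose can completely hide a substantial defect, probably because larvae digest the inoculum and obtain nutrients made in LB. Repeat all twelve and wild type at about 10³ CFU/mL, so the bacteria build their biomass from fish food. Keep 10⁸ alongside to test for rescue. Count CFU in water and washed larvae, including fourth instars. Fewer adults despite normal counts points to a metabolic contribution, whereas low counts leave the cause open. Evidence for masking covers few mutants, so let your own dose comparison decide.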